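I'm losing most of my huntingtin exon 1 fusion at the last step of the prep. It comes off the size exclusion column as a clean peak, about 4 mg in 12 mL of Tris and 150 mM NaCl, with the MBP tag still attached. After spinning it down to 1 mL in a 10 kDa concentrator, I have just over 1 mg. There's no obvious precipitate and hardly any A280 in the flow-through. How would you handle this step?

Your protein is most likely on the membrane, either adsorbed or in an invisible film of aggregate. Concentration there climbs far above the bulk during a long spin, and huntingtin exon 1 can self-associate even with MBP attached. I'd concentrate as little as possible. Your pool is already about 0.33 mg/mL, roughly 6 µM, and the central fractions may be strong enough to use directly.

If you still have the concentrator, rinse the membrane with 0.5 mL of buffer, pipetting gently and letting it soak for ten minutes, then follow with SDS sample buffer. Run both washes on a gel beside equivalent proportions of the pool, concentrate and flow-through. Protein in the buffer wash suggests a reversible surface layer, while protein released only by SDS, or stuck in the well, points to adsorption or aggregation. The gel will also show whether the original 4 mg was an overestimate.

If you need several mg/mL, I'd bind the pool to about 1 to 2 mL of amylose resin and elute in small fractions with 10 mM maltose in the same buffer. Earlier exposure to maltose can weaken rebinding, so keep the flow-through. If it binds poorly, or maltose would interfere later, dilute to 50 mM NaCl at pH 8, load a 1 mL Q column and step elute with about 400 mM NaCl, desalting if necessary.

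For just a two or threefold increase, a prerinsed 30 kDa regenerated cellulose concentrator is reasonable. Spin cold at about 2,000 g in five minute bursts, mixing between them, and stop near 1 mg/mL, or sooner if A280 stops rising as the volume falls.

Whichever you use, rerun a little on size exclusion before snap freezing aliquots, because a clear solution can still contain oligomers. Keep anything recovered from the membrane out of aggregation assays, since it could seed them.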